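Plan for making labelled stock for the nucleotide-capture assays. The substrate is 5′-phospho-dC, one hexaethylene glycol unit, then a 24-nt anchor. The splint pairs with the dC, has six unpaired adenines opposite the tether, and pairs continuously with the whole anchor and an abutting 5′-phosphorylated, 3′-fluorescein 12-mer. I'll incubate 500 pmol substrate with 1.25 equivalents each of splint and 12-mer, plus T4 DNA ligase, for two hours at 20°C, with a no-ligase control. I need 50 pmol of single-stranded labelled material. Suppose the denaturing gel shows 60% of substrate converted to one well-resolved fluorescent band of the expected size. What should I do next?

Sixty percent of 500 pmol is 300 pmol, so I need to recover only a sixth of what is in that band. Crushing and soaking usually returns around half for an oligonucleotide this short, which would leave me about 150 pmol. Pushing the conversion higher would gain me nothing I need.

Could the tether have caused the wrong reaction? The junction I want lies between the anchor's 3′ hydroxyl and the 12-mer's phosphate, with continuous duplex on both sides. The glycol and unpaired adenines are 24 base pairs away, so the ligase sees an ordinary nick. The substrate's own 5′ phosphate is another possible donor, but circles would carry no fluorescein and multimers would run elsewhere. The dye blocks the 12-mer's 3′ end. A ligase-dependent fluorescent band of the expected size is therefore very likely the intended product.

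I also want the phosphate on dC left intact for capture. Adenylation would be hard to see on this gel, but the ligase does that efficiently at a nick, and this phosphate sits on a lone base pair beside a flexible tether with no upstream strand. I see little reason to expect appreciable modification or to add an assay for it.

That leaves getting the material single-stranded. The splint is 43 nucleotides, against 37 plus tether and dye for the product, and any carried through would reanneal. It doesn't fluoresce, so I should know where it runs when I cut. Still, several nucleotides is a workable separation on a long denaturing gel, and the band is well resolved. Staining the no-ligase lane I already have will mark the splint's position without another experiment.

I'll go ahead and purify this reaction on the denaturing gel, cutting the fluorescent band tightly and clear of the splint, then elute, desalt and quantify it. I'm confident that will comfortably cover the 50 pmol, and then I can start the capture assays.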